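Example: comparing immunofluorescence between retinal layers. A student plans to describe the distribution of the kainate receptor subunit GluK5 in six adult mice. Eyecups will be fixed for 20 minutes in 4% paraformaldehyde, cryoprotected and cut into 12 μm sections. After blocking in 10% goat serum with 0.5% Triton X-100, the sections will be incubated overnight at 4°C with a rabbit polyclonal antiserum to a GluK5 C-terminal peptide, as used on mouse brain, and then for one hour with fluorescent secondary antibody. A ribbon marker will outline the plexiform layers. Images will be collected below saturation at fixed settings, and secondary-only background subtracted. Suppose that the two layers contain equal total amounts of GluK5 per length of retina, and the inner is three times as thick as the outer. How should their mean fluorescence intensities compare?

Mean intensity follows amount per unit volume, so with equal section thickness, spreading the same GluK5 over three times the depth gives a third of the signal. What matters is whether your processing treats the layers differently.

Paraformaldehyde can mask epitopes in crowded synapses, and Triton can extract poorly fixed membrane protein. However, 20 minutes is a suitably light fixation for retinal receptors, anchored synaptic proteins resist extraction, and both layers are exposed at the cut face. Cryoprotection and blocking should affect them similarly. Erasing the expected difference would take threefold better detection in the inner layer, and nothing here suggests that.

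The antiserum could also recognise another retinal protein, which neither its use on brain nor your secondary-only subtraction excludes. Uniform off-target staining as bright as the true inner-layer signal would reduce 3:1 to 2:1, and ribbon-specific staining could raise it. That requires substantial cross-reactivity, for which you have no particular evidence. Knockout retina would be the appropriate check before you assign an unexpected pattern to GluK5.

You should expect the outer plexiform layer to have about three times the mean background-subtracted intensity of the inner, provided you average over each whole layer rather than just its puncta. Mean intensity multiplied by layer thickness should be about equal, so use integrated fluorescence per length of retina to compare total amounts.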